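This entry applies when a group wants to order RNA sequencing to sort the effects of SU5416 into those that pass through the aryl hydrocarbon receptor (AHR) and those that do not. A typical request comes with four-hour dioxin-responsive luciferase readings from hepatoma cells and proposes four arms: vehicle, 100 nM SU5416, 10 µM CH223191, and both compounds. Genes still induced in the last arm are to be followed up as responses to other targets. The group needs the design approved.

How far CH223191 lowers a reporter signal depends on the agonist. SU5416 largely escapes it in short hepatoma assays, so expect the combined arm to resemble SU5416 alone despite the hundredfold excess. True AHR targets could then be assigned to other pathways.

1. Check blockade in your cells before sequencing, because the evidence is narrow and results differ between labs. Establish timing and dose first, since the SU5416 response can vanish by 24 hours.
2. Titrate CH223191 against SU5416 and against 1 nM TCDD. The TCDD wells show whether the antagonist works.
3. Titrate SU5416 to below its EC50, with and without 10 µM antagonist, because a saturating dose can hide inhibition.
4. Calculate retention as (combination − antagonist alone) / (agonist alone − vehicle), which corrects each signal for its own baseline.
5. If much signal remains, replace the antagonist arms with AHR-deficient cells given vehicle or SU5416, alongside matched receptor-positive cells. Confirm key genes in cells lacking the partner protein ARNT. SU5416 needs both proteins to drive the reporter, so these comparisons can support the gene sorting.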